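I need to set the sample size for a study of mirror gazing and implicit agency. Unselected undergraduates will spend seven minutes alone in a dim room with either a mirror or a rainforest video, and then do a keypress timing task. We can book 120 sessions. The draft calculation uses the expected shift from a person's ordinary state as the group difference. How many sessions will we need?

That calculation assumes the comparison group stays put. If it drifts towards the treated group, only the remainder is detectable. Malaria parasites engineered for switching off a transport protein can be impaired even with the switch on, possibly through incomplete expression, leaving little difference to find.

Our video is that switched-on culture, so the draft probably overstates our power. The agency gap might be about halved, a very uncertain figure, which would require roughly four times the participants.

I should fix the control before booking. Watching nature footage alone in dim light raises depersonalization/derealization in average and high dissociators, who will be much of our sample. I'll substitute seven minutes of factual reading in the same setting, which appears better despite raising absorption. Then I'll calculate numbers for a small mirror-versus-reading difference, without assuming that 120 will suffice, and include before-and-after ratings to verify that readers don't become detached.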